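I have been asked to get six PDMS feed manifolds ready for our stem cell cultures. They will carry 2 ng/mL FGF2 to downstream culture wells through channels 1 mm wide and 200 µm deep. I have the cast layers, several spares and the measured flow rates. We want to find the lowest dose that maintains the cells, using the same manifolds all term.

The step I must get right is applying the blocking polymer from a solvent that swells PDMS. I will use Lipidure-CM5206, an MPC copolymer, at 0.5 wt% in 1:9 ethanol/chloroform by volume. Straight ethanol is tempting, but those walls could take up nearly as much protein as bare ones, making our minimum dose look too high. Chloroform probably lets the chains slip into the rubber, where they are caught as it shrinks.

I will complete the plasma bonding first. In the hood, I will combine 1 mL absolute ethanol with 9 mL chloroform. That weighs 14.2 g, so I need 14.2 g × 0.005/0.995, or about 71 mg, of polymer. Using a glass syringe and PTFE tubing, I will briefly fill and empty a spare, watching for warping or lifted bonds, and settle the contact time before treating the six. The culture wells stay uncoated so that cells can attach.

Then I will vent overnight and apply vacuum. That schedule is unvalidated, and chloroform harms cells, so my real endpoint is restored dimensions and a steady weight. Sterilisation and a buffer rinse come before any medium.

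To check, I will run medium with 0.2 mg/mL FITC-BSA at 5 µL/min for three hours through matching bare, ethanol-coated and mixture-coated channels. After a water rinse, I will take confocal images at fixed settings and calculate (coated − background)/(untreated − background). I expect only the mixture to fall well below one.

The blocking should last through several ethanol washes and heat sterilisations, though I will retest after ours. The evidence covers just one polymer grade and albumin, so I also need outlet recovery of FGF2 at 2 ng/mL.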